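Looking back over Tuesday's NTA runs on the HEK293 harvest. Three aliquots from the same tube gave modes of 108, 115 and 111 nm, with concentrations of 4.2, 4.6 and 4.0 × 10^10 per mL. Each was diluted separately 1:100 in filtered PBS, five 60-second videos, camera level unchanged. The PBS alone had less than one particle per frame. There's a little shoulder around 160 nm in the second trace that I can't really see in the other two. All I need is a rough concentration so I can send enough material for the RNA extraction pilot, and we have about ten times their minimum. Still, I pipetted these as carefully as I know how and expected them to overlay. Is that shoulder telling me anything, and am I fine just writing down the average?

Yes, write down the average, 4.3 × 10^10 per mL, and send the material. Your concentrations have a coefficient of variation of about 7% and your modes span only 7 nm, which is good agreement for separately diluted NTA samples. The blank is clean, and with ten times the minimum, this much uncertainty won't affect the pilot.

The shoulder is most likely sampling noise. NTA estimates sizes from a limited number of short, random tracks, so a few larger particles or small clumps can put a bump in one trace. Even perfect pipetting won't make the curves overlay. A real second population should appear in all three aliquots, and would only be worth following up if it kept returning at the same size.

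For your notes, record 4.3 ± 0.3 × 10^10 particles per mL (mean ± SD, three dilutions), with a mode of about 111 nm. If you can spare it, send several times their minimum in a low-binding tube, since vesicle RNA yields tend to be low.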